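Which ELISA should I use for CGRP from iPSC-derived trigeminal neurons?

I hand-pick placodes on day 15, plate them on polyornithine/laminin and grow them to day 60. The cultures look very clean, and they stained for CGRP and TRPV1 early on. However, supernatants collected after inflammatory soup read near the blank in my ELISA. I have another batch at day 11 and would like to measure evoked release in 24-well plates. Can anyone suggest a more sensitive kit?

Change your passage before you change your kit. The flat cells you leave behind when picking appear to keep placode neurons peptidergic. Without them, early CGRP fades and nearly all the neurons become non-peptidergic, leaving little for any ELISA to detect. Your early staining occurs with either fate. Stain a mature well, and you will probably find RUNX1 and RET without CGRP.

For your next batch, carry everything over.

1. Coat the plates with Matrigel.
2. Around day 15, lift the placodes and flat cells together with Accutase. Watch digestion under the microscope and dissociate gently to single cells.
3. Resuspend in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Matrigel and forskolin together limit apoptosis, though it is unclear how much each contributes.
4. Seed 200,000 cells/cm², counting all cell types. That means 380,000 cells for a 1.9 cm² well.
5. Grow to day 55 or later. Don't sort or add antimitotics without testing their effect.

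At maturity, co-stain for CGRP and a neuronal marker. The great majority of neurons should be positive, although the well will remain mixed, and roughly half should respond to 10 µM capsaicin.

Then apply soup for 24 hours and divide the CGRP reading by that of vehicle wells. Expect around three- to fivefold. Use 80 mM KCl for four hours as a positive control, and check that 10 µM sumatriptan, given an hour before and throughout stimulation, suppresses the response. Keep forskolin equal everywhere, since it stimulates release itself.

Shortcuts won't get you there. Skipping the passage leads to overgrowth, and adding rat astrocytes to picked placodes restores basal secretion without the soup response. The evidence for this method is still thin, so try neighboring densities with your line and compare overgrowth and evoked release.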